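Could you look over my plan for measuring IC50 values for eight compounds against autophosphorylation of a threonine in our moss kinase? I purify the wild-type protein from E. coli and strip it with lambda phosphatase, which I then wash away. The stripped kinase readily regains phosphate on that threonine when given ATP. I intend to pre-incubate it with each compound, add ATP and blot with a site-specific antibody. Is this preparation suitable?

Yes, use it. Trouble can arise when a site is phosphorylated during folding. Mature wild-type DYRK1A, for example, gains essentially no Ser97 phosphate with ATP even after phosphatase treatment, so that assay uses a cold-expressed Y319E mutant. Your stripped kinase readily rephosphorylates its threonine, which means you can measure the reaction directly.

Choose a time when the signal is still rising, include vehicle and no-ATP controls, and calculate (compound − no ATP)/(vehicle − no ATP). Fit a four-parameter logistic curve for each compound, and go ahead with wild type.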